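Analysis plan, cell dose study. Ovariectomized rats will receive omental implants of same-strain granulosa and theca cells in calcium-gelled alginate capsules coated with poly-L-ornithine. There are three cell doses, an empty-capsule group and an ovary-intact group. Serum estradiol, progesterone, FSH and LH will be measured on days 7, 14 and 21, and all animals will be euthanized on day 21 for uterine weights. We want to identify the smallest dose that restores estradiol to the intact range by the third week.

We considered whether the gel needs its own comparison group. That matters when such capsules must work for more than a month, because estradiol can start slipping around day 40-60 while progesterone holds and gonadotropins stay suppressed. Calcification is a possible cause. Laboratories differ on whether the decline occurs, so longer studies should check weekly through day 90.

Our animals and our question both stop at day 21, well before that window. The standard dose comparison therefore applies, with calcium as the only crosslinker.

1. We will fit log estradiol with a mixed model containing group, day and their interaction, with a random intercept for each rat.
2. We will compare each dose with empty capsules on day 21, using Dunnett's adjustment.
3. We will select the lowest dose that exceeds those controls and whose mean lies within a prespecified intact range, reporting its confidence interval.
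4. We will use uterine weight and the remaining hormones as supporting outcomes.

The conclusion will describe hormone restoration at three weeks.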